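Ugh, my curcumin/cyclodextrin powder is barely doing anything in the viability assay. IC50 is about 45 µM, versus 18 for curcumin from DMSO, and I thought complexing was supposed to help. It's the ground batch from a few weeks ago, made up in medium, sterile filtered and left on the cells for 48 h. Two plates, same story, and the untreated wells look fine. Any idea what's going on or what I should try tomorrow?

My best bet is that the filter removed much of your curcumin. Ground powders often contain uncomplexed drug, and more can precipitate on dilution, so the cells get less than you calculated. Delivering only 40% would explain your whole shift.

Tomorrow, make up the top concentration as before and sample it before and after filtering, alongside the DSMO-free medium blank and your usual DMSO preparation. Dilute each at least tenfold in ethanol, spin out the protein and read near 425 nm against matched standards. Phenol red-free medium helps. The result separates the likely causes:

1. If the concentration drops on filtering, it's undissolved drug or membrane binding, and a yellow filter is a good clue. Make a concentrated stock in water, spin it, pass it through low-binding PVDF, discard the first portion and dose by the assayed filtrate concentration.
2. If it's already low before filtering, check the calculation and the powder. A 1:1 complex is only about 20 to 25% curcumin by weight, depending on the cyclodextrin. Assay a weighed portion fully dissolved in DMSO and correct for its content.
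3. If the powder is fine but the medium reads low, suspect degradation, which is quick at neutral pH, especially without serum. Dilute into complete medium just before dosing and keep it out of the light.
4. If the full dose is there, the cyclodextrin may be holding curcumin back from the cells. Test DMSO curcumin with the same amount of cyclodextrin added. If that curve shifts too, use less carrier.

For the next plate, run both forms at matched, measured concentrations, with cyclodextrin-only and DMSO controls. Add cell-free wells too, as curcumin's colour can interfere with the readout.

Complexing mainly improves solubility, and DMSO already does that job, so matching 18 µM without solvent would be a good result. If you can't get enough into the filtrate, try hydroxypropyl-β-cyclodextrin and freeze-dry a filtered solution of the complex.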